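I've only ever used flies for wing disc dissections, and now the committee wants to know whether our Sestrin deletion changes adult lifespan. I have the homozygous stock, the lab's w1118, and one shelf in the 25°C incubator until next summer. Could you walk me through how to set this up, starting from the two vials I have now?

Start by backcrossing the deletion into your w1118 for six generations, since background alone can shift lifespan. Use heterozygous virgin daughters, tracking the deletion by PCR, then make it homozygous again. Allow four months, plus three per assay. If time is short, compare deletion over deficiency with both heterozygotes.

Meanwhile, test both stocks for Nora virus by RT-qPCR, since it may silently shorten either line's life. If either is positive, bleach embryos from both (3%, three minutes), rinse twice, rear on fresh food for two generations and retest. Handle clean stocks separately and retest aged flies from each cohort.

Expand mutants and w1118 in bottles at equal, uncrowded density. Collect adults over 24 hours, let them mate for two days, then sort under light CO2 into ten vials of 15 per sex and genotype.

Keep them at 60% humidity on a 12:12 light cycle. Flip Monday, Wednesday and Friday without anaesthetic, counting deaths, censoring escapees and shuffling positions. Start three independent cohorts a fortnight apart so all finish by summer. Plot Kaplan-Meier curves and compare cohort medians by ANOVA within each sex, since log-rank tests can mistake vial effects for genotype effects.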